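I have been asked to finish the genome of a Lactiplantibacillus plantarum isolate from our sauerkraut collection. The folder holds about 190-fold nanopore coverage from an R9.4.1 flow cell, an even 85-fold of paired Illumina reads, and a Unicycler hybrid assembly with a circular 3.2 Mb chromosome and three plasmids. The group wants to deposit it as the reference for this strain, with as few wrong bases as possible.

What is still wrong in an assembly this good? Probably some dozens of bases, with a disproportionate share in repeats such as the rRNA operons. Short reads cannot tell those copies apart, so Illumina polishing alone would probably leave a few dozen errors. Long reads can reach those sites, which means I need medaka first.

Medaka will push the error count up, possibly into the thousands. But its mistakes are mostly homopolymer indels that short reads readily remove, so I should end with only a handful. The final file is the one to judge.

1. I will look up the basecaller version and mode, then run medaka once on the Unicycler assembly with the matching model. Racon beforehand gains so little that I will skip it, and it must not come afterwards.
2. I will give medaka's output and the Illumina reads to NextPolish for four rounds, although one often suffices. Four POLCA rounds would also do. Pilon and ntEdit would leave too much of medaka's damage, and adding Polypolish after NextPolish is unlikely to help.
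3. I will run the same NextPolish rounds on the untouched assembly as a control.
4. Having no HiFi reference, I will align the two final versions with MUMmer and inspect each disagreement in both read sets, especially in repeats and homopolymers.

That check matters because the evidence for this order comes from a narrow range of genomes, and the repeat explanation is likely but unproven. I will also watch for local dips in Illumina depth, where medaka's indels could survive, although an even 85-fold should be ample. The medaka output gets labelled as an intermediate so that nobody deposits it.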